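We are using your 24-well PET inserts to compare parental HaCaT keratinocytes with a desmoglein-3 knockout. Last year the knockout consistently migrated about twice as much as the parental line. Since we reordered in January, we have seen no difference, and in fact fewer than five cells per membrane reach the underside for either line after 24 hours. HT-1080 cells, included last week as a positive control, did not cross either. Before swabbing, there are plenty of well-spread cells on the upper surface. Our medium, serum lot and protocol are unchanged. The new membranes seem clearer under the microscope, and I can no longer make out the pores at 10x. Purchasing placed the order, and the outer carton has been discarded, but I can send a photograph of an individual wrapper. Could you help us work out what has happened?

The most likely explanation is that the January inserts have a smaller pore size, probably 0.4 µm rather than the 8 µm normally used for these cells. Pores of 8 µm are readily visible with a 10x objective, whereas 0.4 µm pores are not, and low pore density versions look very clear. Cells attach and spread on them normally but cannot cross, which would also explain your HT-1080 result.

Please do send the wrapper photograph, with the product and lot numbers visible, and ask Purchasing for both the January order confirmation and last year's. Inserts with different pore sizes have very similar descriptions, so comparing these will show whether a different item was ordered or supplied. If you have an old insert or a stained membrane from last year, view it beside an unused new one at the same magnification, focusing through each membrane. Seeing pores only in the old one would all but confirm the cause.

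If the wrapper shows a smaller pore size, you will need to replace the inserts with last year's product. The current ones remain useful for co-culture or barrier studies. If it says 8 µm, please set the remainder aside and keep a few unopened, so that we can investigate a labelling or membrane fault and discuss replacement from another lot.

When the replacements arrive, check that the pores are visible before seeding, then use your original protocol. Include both HaCaT lines, a well without attractant and HT-1080 cells, which should cross in large numbers overnight towards 10% serum. Should HT-1080 cross while the HaCaT lines do not, test for mycoplasma and thaw earlier stocks.

These runs give you no reason to doubt last year's knockout result, as the positive control also failed. Adding the exact product number and "no substitutions" to future requisitions should help prevent a repeat.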